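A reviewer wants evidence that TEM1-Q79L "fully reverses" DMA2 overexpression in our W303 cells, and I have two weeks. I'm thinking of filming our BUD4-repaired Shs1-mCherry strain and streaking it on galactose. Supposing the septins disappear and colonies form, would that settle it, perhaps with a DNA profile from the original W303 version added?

Spend the time on cytometry of the strain you film. Septins clear and colonies grow with either BUD4 allele, but TEM1-Q79L fully restores division by cytometry only in cells with the original truncation. A profile from that version would exaggerate your rescue.

Verify repaired BUD4 in the filmed strain and its wild-type and DMA2-only controls. Arrest them in G1 in raffinose, add 1% galactose 30 minutes before release, and follow DNA content in both sugars at 30 °C. Expect an incomplete 1C return, and on that result tell the reviewer that the reversal is partial with intact Bud4.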